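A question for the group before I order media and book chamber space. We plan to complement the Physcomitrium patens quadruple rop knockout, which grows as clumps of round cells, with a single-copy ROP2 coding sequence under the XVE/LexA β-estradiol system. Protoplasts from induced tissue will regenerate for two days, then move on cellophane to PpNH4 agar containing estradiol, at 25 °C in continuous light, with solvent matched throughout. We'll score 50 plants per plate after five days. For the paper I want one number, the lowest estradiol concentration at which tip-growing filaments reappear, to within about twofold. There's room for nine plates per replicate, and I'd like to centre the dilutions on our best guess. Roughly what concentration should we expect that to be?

The familiar dose for XVE in moss is about 1 µM, but that is chosen to saturate expression. Your score responds to something much smaller, namely enough ROP2 in a single cell to establish and hold a growing tip. XVE is a strong activator with a nanomolar-affinity hormone-binding domain, and ROP concentrates itself at the apex through positive feedback. The four moss ROPs are also nearly identical and largely redundant, so you probably need only a fraction of their combined output. The first filaments should therefore appear near the foot of the induction curve.

Could anything hide that response and push the threshold up? A single copy limits output, but induced XVE transcription is typically strong. Cellophane passes small molecules, and five days is ample for uptake and growth. Some estradiol may be lost to plastic or continuous light, but the agar is a large reservoir for such small plants, and I see no reason to expect a hundredfold loss. Excess ROP can depolarize tips and make overexpressing cells resemble the mutant, but that would affect the top of the series and leave the onset visible.

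Filaments could also appear without any help from the estradiol in the plate. The promoter may leak, and your protoplasts come from induced tissue, so they may retain hormone and ROP2. Washing, regeneration and division should reduce that carryover, but a filament formed early would still be there at scoring. This remains a risk, and it justifies giving one plate to solvent alone, using the same protoplast batch, and defining reappearance as a filament frequency reproducibly above that plate's.

That leaves eight doses. Twofold steps would span only 128-fold, which is narrow for an estimate that depends on your particular line. Half-log steps span about 3,000-fold, and the geometric midpoint between the last negative and first positive dose lies within about 1.8-fold of either, which meets your precision if replicates agree.

I am fairly confident that the threshold lies well below 100 nM, though my best guess could be off tenfold either way. Expect about 1 nM, and pour 0, 0.03, 0.1, 0.3, 1, 3, 10, 30 and 100 nM.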